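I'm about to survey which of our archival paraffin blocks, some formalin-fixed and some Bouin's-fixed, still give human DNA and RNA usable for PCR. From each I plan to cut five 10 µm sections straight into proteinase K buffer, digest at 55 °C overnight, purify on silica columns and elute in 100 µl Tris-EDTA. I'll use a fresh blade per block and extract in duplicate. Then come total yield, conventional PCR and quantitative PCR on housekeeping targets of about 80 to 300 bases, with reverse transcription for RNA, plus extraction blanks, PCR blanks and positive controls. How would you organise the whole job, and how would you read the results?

I picture a nucleic acid strand in one of these blocks. Formalin has tethered it to protein, while Bouin's has also bathed it in acid, causing depurination and breakage. That damage is what I want to measure, so what happens next?

First it waits inside wax. Could that keep it trapped or inhibit PCR? The sections are thin, the wax softens or melts near 55 °C, and detergent and proteinase have all night to penetrate. The column then removes most carryover. I'd expect a modest loss at worst, so I'd skip solvent, spin the digest and pipette from beneath the wax.

Overnight, the strand is freed and sheds some crosslinks, while proteinase suppresses nucleases. RNA then elutes alongside DNA, which could impersonate it in PCR. I'd therefore use exon-junction assays with no-RT controls, adding DNase to the RNA aliquot if those amplify, and freeze eluates promptly.

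I'd record fixative and block age, mix both fixatives in each batch, discard the exposed sections, and use columns that retain both nucleic acids. Then I'd measure yield fluorometrically and run the shortest targets first, followed by the longer ones, diluting or spiking failures to check inhibition.

I'd grade each block, separately for DNA and RNA, by the longest target that amplifies in both extracts and by its Cq, since yield alone doesn't show usability. I expect most formalin blocks to give short products, fewer to reach 300 bases, and Bouin's blocks to give only the shortest or nothing. With controls behaving, I'd attribute those failures to the blocks.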